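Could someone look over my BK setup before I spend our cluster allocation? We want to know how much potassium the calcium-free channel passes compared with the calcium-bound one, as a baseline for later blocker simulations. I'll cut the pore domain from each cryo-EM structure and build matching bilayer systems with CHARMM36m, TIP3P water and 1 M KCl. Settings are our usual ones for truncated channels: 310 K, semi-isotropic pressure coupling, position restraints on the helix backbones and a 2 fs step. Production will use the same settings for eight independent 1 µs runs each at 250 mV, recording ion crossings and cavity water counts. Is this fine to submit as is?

Sampling looks adequate for a coarse comparison. At 250 mV, even 10 pS gives about 16 crossings per microsecond, so eight runs should yield usable open-state counts despite the force field's tendency to underestimate conductance. The high salt and voltage are shared by both systems and are reasonable for collecting events.

What would stop a potassium ion in the calcium-free system, though? That BK structure has no tight bundle crossing, and its inner pore is wide enough for a hydrated ion. Closure probably depends on water leaving the hydrophobic cavity, possibly helped by lipid tails entering through gaps between the S6 helices. Both processes should be sensitive to small helix movements.

That makes me worry about carrying the backbone restraints into production. They would hold S6 at its deposited width, so the water you build into the cavity may stay there and keep passing ions. Your nominally closed channel could then conduct a substantial fraction of the open current. Eight replicates would share that bias, and water counts would show a wet cavity without telling you that the restraints caused it. Later blocker runs would inherit the same cavity.

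Removing every restraint has its own cost, because without the gating ring and voltage sensors the calcium-bound pore may drift from its open shape. Some anchoring is justified.

I wouldn't submit as is. I think an artificially leaky calcium-free state is a substantial risk, though not a certainty. In both systems, keep weak restraints on the outer helices and cut ends, and free the cavity-lining part of S6 after equilibration. First run a pilot of a few hundred nanoseconds against your original settings, counting lipid atoms in the cavity alongside water and crossings. Commit the allocation once cavity occupancy has settled and the calcium-bound pore still conducts.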